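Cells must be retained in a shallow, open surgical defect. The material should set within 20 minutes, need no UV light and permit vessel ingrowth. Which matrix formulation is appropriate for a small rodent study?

Use fibrin, which adheres to tissue, sets within minutes without light and supports vessel ingrowth.

- Start with final concentrations of 5 to 10 mg/mL fibrinogen, 2 U/mL thrombin and 2 to 5 mM calcium chloride.
- Suspend the cells in fibrinogen, add thrombin immediately before use and pipette into the blotted defect.
- Wait 5 to 10 minutes, then cover with a nonadherent dressing to prevent drying.

Time a test drop first, because lots vary, and avoid undiluted surgical sealant, whose density slows ingrowth. If the gel disappears too quickly, add aprotinin at about 100 KIU/mL. Neutralized collagen I at 2 to 3 mg/mL is a longer-lasting alternative, but it adheres less well and may need your full 20 minutes.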